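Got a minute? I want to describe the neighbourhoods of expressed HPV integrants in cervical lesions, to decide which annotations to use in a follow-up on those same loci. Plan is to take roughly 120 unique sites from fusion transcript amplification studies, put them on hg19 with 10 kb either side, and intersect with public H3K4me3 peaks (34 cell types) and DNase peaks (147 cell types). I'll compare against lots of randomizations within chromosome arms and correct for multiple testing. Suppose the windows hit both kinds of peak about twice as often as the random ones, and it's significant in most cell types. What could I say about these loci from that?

Your method only sees integrants that make a fusion transcript, so it could favour active regions even if HPV integrated entirely at random. That would undermine a claim about where the virus prefers to integrate. But you want to describe expressed integrants and follow up those same loci, so the missing silent ones don't affect your answer.

The overlap itself responds to promoters and accessible DNA in reference cells. Both cluster around genes, so gene-rich surroundings could account for much of a twofold excess. Many peaks are also shared between cell types, making those results far from independent. This limits the explanation, but the description still holds.

Fusion junctions can also mark a host splice acceptor some distance from the DNA breakpoint. Your windows will absorb some of that offset, and where they don't, they still describe the transcribed host sequence.

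You could say that these expressed integrants lie near promoter-associated and open chromatin about twice as often as random positions on the same arms, across many reference cell types. That makes H3K4me3 and DNase sensible follow-up annotations, with priority given to cervical or keratinocyte tracks. It doesn't establish targeting, or the chromatin state in the lesions themselves.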